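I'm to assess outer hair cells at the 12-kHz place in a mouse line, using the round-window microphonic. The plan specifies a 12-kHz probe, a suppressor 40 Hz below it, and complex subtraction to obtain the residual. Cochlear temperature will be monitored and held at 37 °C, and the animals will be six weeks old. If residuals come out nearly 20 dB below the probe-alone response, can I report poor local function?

Most people would first ask about cooling of the exposed cochlea, but the temperature control covers that.

What bothers me is that one voltage will represent a whole stretch of cells that needn't be doing the same thing. Lumping dissimilar responses drags the result toward zero. I remember that a rise in the signaling protein RhoA, confined to kidney cells about to divide, can disappear in an extract of the whole culture.

My mixture is of positions, and they can actively cancel. This suppressor acts where the probe's traveling wave peaks and its phase turns fastest. Large currents could leave a tiny residual, and I'd assign the line a defect it doesn't have. Healthy chinchillas come out about 18 dB down at 4 kHz with this arrangement. I only suspect something similar in mice, but that is enough to block the conclusion.

With the suppressor about an octave above the probe, chinchilla residuals are only about 8 dB down, because the selected currents add nearly in phase. The place tested follows the suppressor, so I'll hold that at 12 kHz and move the probe to 5.7 kHz. I'll try both spacings in normal-hearing controls, where the wider should give more signal if I'm right. Once control residuals exceed noise by 6 dB and repeat within about 5 dB, I'll compare the line against them.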